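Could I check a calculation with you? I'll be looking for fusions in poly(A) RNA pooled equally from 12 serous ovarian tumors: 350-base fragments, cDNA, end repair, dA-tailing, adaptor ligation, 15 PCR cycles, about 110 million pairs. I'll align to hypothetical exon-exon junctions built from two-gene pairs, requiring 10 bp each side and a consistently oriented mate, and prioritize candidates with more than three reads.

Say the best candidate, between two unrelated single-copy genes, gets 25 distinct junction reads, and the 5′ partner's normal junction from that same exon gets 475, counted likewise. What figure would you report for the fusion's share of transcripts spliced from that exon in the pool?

The two junctions compete for the same donor exon, so the denominator is their sum, 25 + 475 = 500. For the resulting fraction to be badly wrong, most of the 25 reads would have to come from a step that mimics a splice junction while passing the overhang and mate filters.

Accidental ligation is one candidate, because two joined cDNAs can have a consistently oriented mate. However, dA-tailing suppresses insert-to-insert ligation, and the remaining chimeras join wherever fragments happen to end. Both ends must fall at the exon boundaries to match the hypothetical junction. Among 110 million pairs that may produce occasional single hits, but 25 independent molecules with the same join are very unlikely. PCR could multiply one accident, but would give duplicates with the same endpoints.

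Misalignment, helped by sequencing errors, could recur systematically, since a 10-base overhang is weak evidence in a large junction database. Here, though, the genes are unrelated and single-copy, and distinct reads should cross the junction at various offsets, many extending well into both partners. Explaining them all would require substantial shared sequence, for which there is no indication. Template switching during reverse transcription likewise favors shared sequence and has little reason to select two exact exon boundaries.

Unequal recovery could also skew the ratio, because poly(A) selection favors sequence near the 3′ end and the two transcripts have different tails. With reasonably intact RNA, this should be a modest bias, while the shared exon and counting rules remove much of the rest.

The figure to report is 25/500, or about 5%, with a rough 95% counting interval of 3–7%, assuming these are the exon's only appreciable splice outcomes. It describes the pooled RNA, and the share could be much higher in an individual tumor if only one or two carry the fusion.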